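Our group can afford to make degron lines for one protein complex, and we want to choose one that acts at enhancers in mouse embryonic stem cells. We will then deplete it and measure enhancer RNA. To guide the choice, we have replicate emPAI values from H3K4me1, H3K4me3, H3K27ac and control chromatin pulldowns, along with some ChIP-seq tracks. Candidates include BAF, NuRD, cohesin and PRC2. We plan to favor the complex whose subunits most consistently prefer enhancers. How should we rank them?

A protein enters these data when a fragment it occupies carries the mark being pulled down. As a rough model, its recovery is proportional to the sum, over all fragments, of its occupancy multiplied by the level of that mark. The ratio R = emPAI(H3K4me3)/emPAI(H3K4me1) therefore reflects the marks across its whole footprint, wherever its peaks are annotated.

A protein focused at active promoters samples abundant H3K4me3, giving a high R. Polycomb instead samples broad regions around repressed promoters, where both marks can be similarly low, giving R near one. PRC2 tends to fall just below one, while PRC1 can fall above it.

Because subunits share a footprint, they also share this error in every replicate. Counting enhancer calls could thus rank PRC2 first and spend your degron budget on a complex bound around repressed promoters. The ranking should proceed as follows.

1. Average the replicates and discard proteins less than fivefold above control.
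2. Record R, with provisional promoter calls above one and enhancer calls below one.
3. Flag all PRC1 and PRC2 subunits by identity. Their enhancer calls may represent repressed promoters and should not count toward the ranking. Leave other near ties unresolved.
4. Where emPAI is about 0.1 or more, calculate A = emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. This roughly orders bound regions by activity. Low A with R near one is compatible with repressed promoters, though it is not proof.
5. Correlate binned protein ChIP-seq with each mark, and examine complete bound regions plus several flanking kilobases. Let the margins of wrong calls define a near tie, and report accuracy for each class, including and excluding Polycomb.
6. Rank complexes by their remaining clear enhancer calls, remembering that real enhancer binders often occupy promoters too.

The pattern rests on limited evidence from one stem cell line and protocol, so complete the ChIP-seq check for your conditions before making the lines.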